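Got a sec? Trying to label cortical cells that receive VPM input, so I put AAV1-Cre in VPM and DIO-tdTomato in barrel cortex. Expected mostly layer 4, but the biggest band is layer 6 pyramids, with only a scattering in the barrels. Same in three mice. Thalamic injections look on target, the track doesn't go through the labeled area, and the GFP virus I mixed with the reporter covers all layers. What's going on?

Those are almost certainly corticothalamic cells labeled retrogradely. Layer 6 projects heavily to VPM, and AAV1 enters axon terminals as well as spreading transsynaptically. Which route dominates varies by pathway, so the distribution is your best clue: transsynaptic label should follow VPM terminals, which are densest in the barrels. Some layer 6 cells also receive VPM input, but tdTomato can't tell you which.

Check your existing sections for red axons in VPM and the reticular nucleus, which would confirm corticothalamic identity. To check the route, compare your layer 4 to layer 6 ratio with those of anterogradely labeled VPM terminals and cells backfilled by CTB from VPM. What to do next depends on your goal:

- If you want layer 4 recipients for anatomy or patching, keep the design and use only cells in the barrels, which don't project to VPM. For better yield, use undiluted AAV1-hSyn-Cre at around 1e13 vg/mL and wait three to four weeks. Layer 6 labeling will rise too.
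- If you need to manipulate them, add a retrograde Flp virus in VPM and use a Cre-on/Flp-off construct in cortex. Exclusion will be incomplete, especially as AAVretro labels layer 6 poorly, so keep the cortical injection small, about 30 to 50 nL at 400 µm deep, and count what remains.
- If you need recipients in every layer, put ChR2 in VPM and patch in TTX and 4-AP, checking that cortical somata are opsin-free.

If access to layer 4 is enough, Scnn1a-Tg3-Cre mice with your current reporter are the simplest fallback.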